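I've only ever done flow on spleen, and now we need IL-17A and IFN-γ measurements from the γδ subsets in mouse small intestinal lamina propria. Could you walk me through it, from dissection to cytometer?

I'd strip the epithelium with EDTA, digest with collagenase, enrich on Percoll, then stimulate and stain. Gut cells die much faster than splenocytes, so practice on two mice, bring spleen as a control, and allow 14 to 15 hours.

- Collect the intestine into cold HBSS. Remove all fat and Peyer's patches, open lengthwise, rinse well and cut into 1 cm pieces.
- Shake twice for 15 to 20 minutes at 37°C in 20 mL calcium/magnesium-free HBSS with 2 mM EDTA, HEPES and 5% FCS, adding 1 mM DTT to the first wash. Vortex and discard the supernatants, which contain epithelium and intraepithelial lymphocytes.
- Rinse away the EDTA, which inhibits collagenase. Mince and shake for 20 to 30 minutes at 37°C in 10 mL RPMI/FCS with 0.5 to 1 mg/mL collagenase VIII and 50 µg/mL DNase I.
- Filter at 70 µm, wash, and spin on 40/80% Percoll at 800 g for 20 minutes at room temperature, brake off. Collect and wash the interface.
- Prime 1 to 2 million cells with 40 ng/mL mouse IL-23 for three hours at 37°C without a transport inhibitor, since gut RORγt+ γδ cells make almost no IFN-γ with PMA/ionomycin alone. Then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. Include monensin-only and unprimed PMA/ionomycin/monensin wells.
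- Apply fixable viability dye and Fc block, then stain CD45, CD3, TCRβ, TCRγδ, CD8α, Vγ1 and Vγ4. Fix with a transcription factor kit and stain RORγt, IL-17A and IFN-γ. Fixed cells can be run next morning.

Gate live CD45+ singlets, then CD3+ TCRγδ+ TCRβ-negative cells, and split by RORγt and Vγ usage. Acquire the whole sample. Without priming, expect IL-17A from RORγt+ cells and IFN-γ mainly from RORγt-negative cells. Priming should reveal RORγt+ cells making both, which you should report as IL-23-induced capacity. IL-12, the usual IFN-γ inducer, tends to reveal fewer of these double producers.

If viability is below about 70%, shorten the digest or try the gentler collagenase D. If yield is poor, use a single 40% Percoll spin and keep the pellet. Abundant CD8α+ γδ cells suggest epithelial carryover, so add another EDTA wash.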